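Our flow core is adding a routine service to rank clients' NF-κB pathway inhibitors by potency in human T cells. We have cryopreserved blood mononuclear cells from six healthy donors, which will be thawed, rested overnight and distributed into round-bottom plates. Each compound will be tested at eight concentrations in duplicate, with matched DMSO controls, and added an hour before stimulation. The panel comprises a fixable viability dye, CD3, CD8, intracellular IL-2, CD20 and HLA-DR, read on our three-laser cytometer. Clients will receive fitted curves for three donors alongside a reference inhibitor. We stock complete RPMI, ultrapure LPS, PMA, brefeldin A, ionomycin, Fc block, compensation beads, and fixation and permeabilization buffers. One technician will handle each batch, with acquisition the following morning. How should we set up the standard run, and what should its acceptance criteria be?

Our readout is T cell IL-2, so the stimulus has to be PMA with ionomycin. Ultrapure LPS would activate monocytes but leave us almost no IL-2 to inhibit. PMA lowers surface CD4, which is harmless here because we can gate CD3-positive, CD8-negative cells.

Will we have enough events? From 200,000 cells per well, we might acquire 30,000 live T cells, with perhaps a third making IL-2. Even at 90 percent inhibition, about a thousand positives remain, giving roughly 3 percent counting error, well below likely donor variation. Each compound takes 48 wells across three donors, or about ten million cells before controls, so four compounds on three plates is manageable for one technician. Fixed cells will keep overnight, and our viability dye should expose overt killing.

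Interpretation seems the greater risk. IL-2 also needs NFAT and AP-1, so a calcineurin inhibitor would look potent, while a compound acting above protein kinase C or only in Toll-like receptor signalling could look inactive. We can reasonably rank inhibitors of the route from protein kinase C through IKK, but cannot prove their mechanism.

We will pretreat for an hour at 0.1 percent DMSO, then stimulate for four hours with 20 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A, including unstimulated and stimulated vehicle wells and the reference curve on each plate. Viability staining, Fc block, surface staining, fixation and intracellular staining follow, with cold, dark storage overnight. As provisional limits, we will require 80 percent control viability, 10,000 live T cells per well, IL-2 positivity below 1 percent unstimulated and above 15 percent stimulated, duplicates within 15 points of normalized inhibition, and a reference IC50 within threefold of that donor's running value. Doses lowering viability by over a fifth will be excluded from fits. Clients will receive potency labelled as inhibition of PMA/ionomycin-induced IL-2, with bypassed targets declared out of scope.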